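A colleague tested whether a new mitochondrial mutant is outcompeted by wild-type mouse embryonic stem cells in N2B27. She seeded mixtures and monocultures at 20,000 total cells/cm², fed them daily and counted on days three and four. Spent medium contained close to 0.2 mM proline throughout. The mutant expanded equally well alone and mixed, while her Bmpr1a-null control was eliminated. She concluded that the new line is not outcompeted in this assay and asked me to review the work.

Her conclusion is sound. A negative result deserves suspicion when it comes from crowded or underfed wells. Those cultures may exhaust the L-proline needed to repress the losers' protective stress response, so a true loser can survive beside wild-type cells. Reports of that density effect are inconsistent across laboratories, which is why anyone running the assay should check their own conditions.

Her records already provide that check. Proline was still plentiful when the medium came off these sparse cultures, so its depletion cannot explain the mutant's survival. The loss of the control line also shows that competition was operating. There is no reason to repeat the experiment with fewer cells, and extra proline could introduce death unrelated to competition.

She should finish the analysis as usual. For each independent run, she should divide final by seeded mutant numbers, take the ratio of coculture expansion to monoculture expansion, and subtract it from one. She can report that estimate with its confidence interval, alongside the control, as showing no detectable elimination through day four under these conditions.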